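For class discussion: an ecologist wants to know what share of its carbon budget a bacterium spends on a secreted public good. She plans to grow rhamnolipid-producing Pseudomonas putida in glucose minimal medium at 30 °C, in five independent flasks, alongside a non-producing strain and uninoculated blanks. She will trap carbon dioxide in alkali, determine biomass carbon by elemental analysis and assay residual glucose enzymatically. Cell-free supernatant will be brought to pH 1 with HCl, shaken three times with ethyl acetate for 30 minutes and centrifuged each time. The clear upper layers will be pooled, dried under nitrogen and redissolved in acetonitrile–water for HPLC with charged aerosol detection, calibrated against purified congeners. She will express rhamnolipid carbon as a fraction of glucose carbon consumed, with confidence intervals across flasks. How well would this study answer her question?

Her answer is a ratio, so the numerator and denominator each deserve scrutiny. For the numerator, acidification protonates rhamnolipids and drives them into ethyl acetate, which forms the upper layer she collects. Charged aerosol detection suits compounds with little ultraviolet absorbance, and purified congeners allow conversion from signal to carbon. The non-producing strain will expose interfering peaks.

Recovery is less certain. Although pH 1 is harsher than necessary, extensive hydrolysis is unlikely at room temperature over this period. However, acid also precipitates proteins, and prolonged shaking with a surfactant can leave a stubborn interfacial layer that holds product beneath clear solvent. Centrifugation and three extractions should limit that loss, but standards injected directly cannot measure it, and all five flasks would share the bias.

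The denominator has a problem particular to this organism. Pseudomonas putida oxidises glucose in its periplasm to gluconate and 2-ketogluconate, which can accumulate in the medium before being taken up. An enzymatic glucose assay counts that carbon as consumed although it remains outside the cells. If she harvests while these acids persist, she will understate the share of acquired carbon devoted to rhamnolipid. Her carbon dioxide and biomass measurements would reveal a gap in the balance, but would not distinguish unused acids from lost product. The non-producer cannot correct this, because it may accumulate different amounts.

Finally, carbon contained in rhamnolipid excludes carbon respired to power its synthesis. That limits interpretation to allocation, which is a reasonable meaning of her question and needs no redesign.

I am fairly confident the study would give a useful estimate, with the main risk being an underestimate whose size depends on harvest time. I would add two precautions. She should measure gluconate and 2-ketogluconate at harvest and subtract their carbon from the glucose carbon consumed. She should also carry known amounts of rhamnolipid, added to non-producer supernatant, through the whole extraction to establish recovery.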